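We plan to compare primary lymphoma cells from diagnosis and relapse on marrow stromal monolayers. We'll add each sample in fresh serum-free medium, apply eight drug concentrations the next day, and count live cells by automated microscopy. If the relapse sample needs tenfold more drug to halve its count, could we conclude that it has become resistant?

Your comparison assumes that an underlying cell layer stays equally intact beneath two different samples. Where only one layer collapses into uncountable clumps, a failure of measurement can pass for a biological difference.

Primary leukemia cells added in fresh medium sometimes detach stroma and make potency estimates unreliable. The cause is unknown, so for lymphoma this is only a suspicion, but you could be reporting a damaged monolayer as resistance.

Look for holes and low stromal counts in the vehicle wells first. With leukemia, stroma-conditioned medium reduces detachment, so run both samples in it alongside fresh medium. Leave screening medium on separate stromal dishes for three days, centrifuge it, and suspend the cells in it immediately. Add this to the existing medium as one third of the final volume. Real resistance should persist wherever both samples' monolayers remain whole.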